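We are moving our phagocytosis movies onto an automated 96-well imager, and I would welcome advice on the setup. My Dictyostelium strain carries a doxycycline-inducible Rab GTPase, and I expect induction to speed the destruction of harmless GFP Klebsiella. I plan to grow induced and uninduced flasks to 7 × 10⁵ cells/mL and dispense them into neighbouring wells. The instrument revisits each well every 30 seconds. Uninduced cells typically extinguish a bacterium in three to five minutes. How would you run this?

Grow the flasks denser, probably to 2–5 × 10⁶ cells/mL, so that uninduced cells need 15–20 minutes to extinguish half their bacteria. Your present baseline lasts only six to ten visits from the camera. A real gain could disappear in that interval, and filling more wells will not widen it.

Devote the first plate to uninduced cells harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL. Keep the lowest density that reaches the target with normal motility and feeding. This check matters because the slowing is an empirical finding that may vary with strain and culture format.

Next, measure doubling time d with and without doxycycline, and seed each flask at target / 2^(t/d) for t hours of growth. If induction retards growth, equal seeding leaves the control denser and can mimic the effect you want. The density to match is the one in the flask, while wells still receive about one amoeba per three bacteria.

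Include uninduced cells on every plate, confirm that they remain slow, and count independent cultures as replicates. Your answer will apply to densely grown cells.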